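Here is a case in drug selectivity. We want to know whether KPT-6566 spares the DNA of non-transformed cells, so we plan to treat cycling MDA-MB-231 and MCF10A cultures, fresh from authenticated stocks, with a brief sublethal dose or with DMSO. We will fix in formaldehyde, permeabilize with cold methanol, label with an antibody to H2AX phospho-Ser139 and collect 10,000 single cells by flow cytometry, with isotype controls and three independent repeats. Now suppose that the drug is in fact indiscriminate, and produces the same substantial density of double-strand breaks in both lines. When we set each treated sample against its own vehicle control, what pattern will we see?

My first question is whether both lines can report a break once it is there. If MCF10A signalled damage poorly, it could stay dim and make an indiscriminate drug look cancer-selective. But hiding a substantial burden would take a severe defect, because ATM and DNA-PK can both phosphorylate H2AX at breaks, with ATR contributing during replication. MCF10A lacks the CDKN2A locus, but that affects cell-cycle control and leaves these kinases working. With cycling cells from authenticated stocks, I have no reason to expect such a failure.

Next I wonder about the baselines. MDA-MB-231 is aneuploid and likely to carry more spontaneous damage, so the same added break density could give a smaller fold increase over its own DMSO control. That could readily make the ratios unequal, but the background would have to be near saturation to conceal substantial new damage, which is unlikely. Could apoptosis, which also produces bright γH2AX, distort things? After a brief sublethal dose, I would expect too few dying cells to move the main population.

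So I expect a clear γH2AX increase in both lines, with each treated histogram shifted to the right of its vehicle control, a higher median fluorescence and a larger positive fraction. The fold changes need not match, and MCF10A may show the larger one if it starts lower. The experiment would correctly show that KPT-6566 does not spare the DNA of these non-transformed cells.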